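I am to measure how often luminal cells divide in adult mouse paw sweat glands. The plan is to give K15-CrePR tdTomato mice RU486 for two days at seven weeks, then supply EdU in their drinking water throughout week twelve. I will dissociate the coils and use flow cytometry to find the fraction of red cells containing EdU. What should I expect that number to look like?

My denominator is defined by one marker, with nothing else to vouch for the cells. Markers often turn up in populations that weren't examined when they earned their reputation, and those populations then get misfiled. I remember that blood tests for circulating tumour cells discard everything bearing the white-cell marker CD45, and so lose real tumour cells that have probably borrowed it from white-cell vesicles.

My rule would misfile by inclusion. Red cells could include myoepithelial cells, which cycle slowly. If luminal cells divide more often than they do, my fraction will come out low, and I'll describe the luminal layer as quieter than it is. I can't predict by how much.

The trouble is that K15 appears to become less luminal-specific with age, and a two-day adult pulse can still label both layers. I'll move RU486 to postnatal days 5–9, daily, and leave the EdU at week twelve. Since other labs get mixed results, I'll first compare the two induction ages in confocal stacks stained for K8 and smooth muscle actin. I want almost no red myoepithelial cells in the early group at day 22, and again at twelve weeks, before I call this a luminal division rate.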